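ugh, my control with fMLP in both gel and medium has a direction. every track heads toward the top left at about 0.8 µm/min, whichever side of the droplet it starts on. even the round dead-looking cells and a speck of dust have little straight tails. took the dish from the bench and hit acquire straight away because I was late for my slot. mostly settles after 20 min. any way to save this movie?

Yes, probably. Dust and dead cells moving along with everything else means drift, almost certainly from the dish warming up and settling on the stage. You can subtract it using those same objects as references.

Keep the raw file, then do this:

- Track the dust and several clearly dead cells, ideally five or more objects spread across the field. For each frame, take their median displacement and subtract the accumulated shift from every cell's coordinates. Do it frame by frame, because the drift slows and a constant 0.8 µm/min would overcorrect the later part.
- Alternatively, register the stack in Fiji with Correct 3D Drift, which also handles 2D movies, and retrack. Use a region containing stationary features so that it doesn't lock onto live cells.
- Check the result on a couple of dead cells you left out of the correction. They should now sit still, apart from jitter. Don't use the live cells' average movement as the reference, since that forces your control to have no direction.

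If the reference objects move by different amounts in different places, or the dead cells move relative to dust on the dish, the gel itself was shifting and a single correction won't fix it. In that case, drop the first 20 to 30 minutes, cutting where the references stop moving or move together, and correct any remaining drift. That is also the simplest option if you have plenty of movie left.

Whichever you choose, use the same time window and correction for the gradient movies, because the fMLP response changes over time, and note it in your methods. Recalculate speeds too, as drift distorts those as well. If you needed those first minutes and they won't correct, or the cells went out of focus, repeat the control.

Next time, give the dish 20 to 30 minutes on the warmed stage, or keep it in a nearby incubator until your slot. A few inert beads in the gel will give you reliable reference points.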